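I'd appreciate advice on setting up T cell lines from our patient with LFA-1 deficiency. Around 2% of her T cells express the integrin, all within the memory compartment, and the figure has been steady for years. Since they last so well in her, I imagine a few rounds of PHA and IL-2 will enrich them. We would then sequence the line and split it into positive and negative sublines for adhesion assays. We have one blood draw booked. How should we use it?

The makeup of a T cell line reflects which cells divide in the flask, and years of survival in blood do not show that a cell still can. In this disorder, rare revertant memory cells can remain undivided after PHA or CD3/CD28 while deficient cells proliferate normally. Expect your line to be nearly 0% positive.

For a starting fraction f, the final fraction is fR / (fR + (1 − f)D), with R and D the net fold growth of positive and negative cells. If her positives merely survive while the others grow 20-fold, you are already down to about 0.1%.

So do the essential work on the day of the draw. First, record LFA-1 expression in naive and memory cells, with γδ, CD4 and CD8 markers to identify the lineage. Second, sort positives and negatives straight into tubes for DNA extraction. Sequence both, looking for true back mutation or a compensatory change restoring the frame. Third, set aside uncultured cells for a miniature adhesion assay. Budget only for the number you collect, because sorted positives may not grow either.

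Fourth, label a small aliquot with division dye and stimulate it beside healthy donor cells. Follow positives and negatives in separate gates, compare like memory subsets, and calculate R and D from cell counts. This check matters because the growth failure is known from only a handful of patients. Terminal differentiation might explain it, but that is unproven.

Fifth, grow your bulk line and restain it, acquiring enough events to resolve rare positives above background. If it is negative, you have your deficient line, and her mosaicism still stands. Finally, make its positive partner by correcting the mutation in part of that line. Correction can restore expression, adhesion and migration in cells that you can expand.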